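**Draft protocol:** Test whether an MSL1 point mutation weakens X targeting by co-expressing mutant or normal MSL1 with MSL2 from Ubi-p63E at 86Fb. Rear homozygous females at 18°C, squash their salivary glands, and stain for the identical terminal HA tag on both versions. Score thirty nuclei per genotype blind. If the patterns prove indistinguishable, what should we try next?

**Comments:** Unequal antibody recognition is an unlikely culprit, since both versions carry the same tag. However, the search for a defect uses just one growth condition, chosen for specimen quality. If that condition also boosts protein supply, abundance can make up for weak activity.

Cool rearing could thus give the mutant enough protein to fill its sites, leading you to discard an informative allele. Two Ubi-driven copies can already supply roughly 2.5 to 3 times the normal male amount of MSL1. In addition, this pair at 86Fb accumulates to higher levels in females at 18°C than at 25°C. The effect is unexplained and runs against the GAL4/UAS trend. Before making another mutant:

1. Rear both genotypes at both temperatures.
2. Blot female glands for MSL1 and MSL2, including wild-type males and a twofold dilution series.
3. Repeat the spreads at 25°C, keeping copy numbers matched.
4. If they still look alike, compare single-copy mutants with single-copy controls at 25°C.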